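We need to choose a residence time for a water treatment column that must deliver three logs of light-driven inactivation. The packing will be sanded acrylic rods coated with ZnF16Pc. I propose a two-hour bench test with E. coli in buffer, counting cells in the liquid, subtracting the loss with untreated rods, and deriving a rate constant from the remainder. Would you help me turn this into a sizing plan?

Your subtraction would oversize the column. Untreated rough acrylic loses about half the suspended cells even unlit, perhaps to attachment, while the coated material loses almost none. You would sacrifice roughly 0.3 log of genuine performance. Run both rod types with and without light, three times each, and compare their dark losses. Where they differ, keep the untreated loss as a separate entry and calculate D as coated lit minus coated dark log reduction. Check the untreated pair for killing by light alone. Provided decay is log-linear, take 3 × (2 hours)/D as your design contact time.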